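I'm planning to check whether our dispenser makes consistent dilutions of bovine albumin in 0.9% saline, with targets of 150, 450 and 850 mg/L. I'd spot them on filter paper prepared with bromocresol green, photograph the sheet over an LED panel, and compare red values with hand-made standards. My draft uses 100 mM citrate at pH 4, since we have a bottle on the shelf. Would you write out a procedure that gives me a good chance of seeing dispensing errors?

Make a fresh buffer, because both the pH and the strength should change. The larger gain comes from moving to pH 5. For bovine albumin in saline, read by backlight, that makes the red-channel calibration two to three times steeper than at the conventional pH 4, so a given dispensing error produces a much bigger colour difference.

1. Prepare 2.5 mM bromocresol green in 10 mM citrate, and confirm that the finished solution is at pH 5. Don't simply adjust the pH of your shelf bottle. At 100 mM the response is non-linear, and even 50 mM sacrifices about a third of the slope.

2. Put the same volume of reagent on every test zone and dry the sheet completely.

3. Make standards by hand at 0, 150, 300, 450, 650, 850 and 1000 mg/L, using the saline and albumin stock that feed the dispenser.

4. Collect several independent dispenser dilutions at each target. Spot each of them, and each standard, in triplicate at a fixed volume.

5. Wait the same time for all spots, then photograph them over the panel with manual camera settings. Make sure the red channel isn't saturated in any spot.

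6. Regress mean red value on standard concentration. Calculate each dilution as (red value − intercept) / slope, and its percentage error as 100 × (measured − target) / target.

Keep plain saline in the reservoir throughout. A buffered diluent can make paper assays read falsely high, which you could mistake for a dispenser fault, and you would have to retune the citrate strength and pH in that diluent.

Finally, compare the errors with your tolerance and with the scatter among replicate spots. If a target is off by more than both, recalibrate the dispenser at that setting. If the errors and scatter all lie within tolerance, put it into service.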